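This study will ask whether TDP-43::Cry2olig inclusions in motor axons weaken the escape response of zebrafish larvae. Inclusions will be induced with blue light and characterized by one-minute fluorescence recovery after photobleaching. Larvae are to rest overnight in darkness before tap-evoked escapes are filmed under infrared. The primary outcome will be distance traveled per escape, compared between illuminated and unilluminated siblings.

The overnight rest will be removed, and illumination timed to end as testing starts. In C. elegans neurites, these inclusions disappear after roughly twelve dark hours despite appearing immobile through six, so brief photobleaching cannot establish persistence. Results are mixed across labs, and neither the lifetime in fish nor a benefit from immediate testing is established.

A pilot will therefore set the analysis window. Inclusions will be counted along a fixed length of intact axon at lights-off, at 6, 12 and 24 hours, and at the scheduled end of testing. Acquisition settings will be constant, and age-matched unilluminated siblings will supply the baseline. Each cohort will be imaged once to prevent blue excitation from affecting later counts. Any decline will be reported without assigning a mechanism.

Escape distances will be compared with both dark-reared siblings and illuminated Cry2olig-only larvae, since each construct can itself impair movement in worms.

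Trials after a decline will be analyzed separately as recovery experiments. The primary analysis will include only trials completed within the measured period when counts hold well above baseline.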